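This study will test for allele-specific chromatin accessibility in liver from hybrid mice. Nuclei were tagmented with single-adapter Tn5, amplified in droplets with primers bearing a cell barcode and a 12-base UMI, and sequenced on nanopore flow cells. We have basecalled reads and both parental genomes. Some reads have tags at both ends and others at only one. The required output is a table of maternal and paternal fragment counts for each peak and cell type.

Allelic power depends on retaining real fragments, so reads with the same UMI at both ends will be counted as normal products. Independent priming would make them look impossibly frequent. However, a strand's complementary adapters can pair, probably letting it copy its own tag. We expect matches in most dual-barcode reads, and filtering them could cost about half our usable data.

We will orient both tags alike, reconcile cell barcodes, and set aside irreconcilable pairs. UMIs will count as matched below an edit distance that few pairs shuffled within a cell achieve. Only matched UMIs will correct each other. We will measure the matched share, since it may vary by protocol.

Matched, unmatched and single-barcode reads will all proceed to alignment, where inserts followed by their reverse complement will be removed. Duplicates will be collapsed by cell barcode and insertion coordinates, because repeated priming could give one fragment several UMIs and inflate significance. Each fragment spanning informative variants will then contribute one count to its parental allele.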